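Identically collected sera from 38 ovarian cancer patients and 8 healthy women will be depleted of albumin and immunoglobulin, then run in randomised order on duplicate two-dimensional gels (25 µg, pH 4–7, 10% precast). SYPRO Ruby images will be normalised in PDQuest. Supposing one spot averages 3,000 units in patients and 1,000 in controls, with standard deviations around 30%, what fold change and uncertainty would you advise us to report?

I start with the ratio of the means, 3,000 divided by 1,000, and ask how well each mean is known. I take the 30% as variation between women after averaging each woman's duplicate gels, so the sample sizes are 38 and 8. The relative standard errors are then about 4.9% for patients and 10.6% for controls. Combining them gives about 0.117 on the natural log scale. The small control group dominates, leaving roughly ten effective degrees of freedom and a t multiplier near 2.2. The 95% interval is therefore the ratio multiplied or divided by about 1.3.

I wonder whether normalisation could have created the difference. Spot volumes are relative to the depleted protein on the gel, whose composition can change with cancer. To explain this result entirely, though, the reference total would have to be threefold lower in patients. Shifts of tens of percent are more plausible, and acute-phase increases would tend to understate the rise. That affects how I label the number, without undermining it.

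I also consider the stain response. SYPRO Ruby is linear over a wide range, so a threefold difference should be measured faithfully if the spot is resolved, above background and unsaturated in the scan. Nothing here suggests otherwise, and identical collection with randomised running leaves little reason to suspect a handling bias of this size.

I would report a 3.0-fold higher normalised spot volume in patients, with a 95% confidence interval of approximately 2.3 to 3.9, from 38 patients and 8 controls. I would calculate the final interval from the individual women's values and describe it as relative abundance in depleted serum. If this spot was picked as the best of many, I would say so, because its estimate may then be somewhat optimistic.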